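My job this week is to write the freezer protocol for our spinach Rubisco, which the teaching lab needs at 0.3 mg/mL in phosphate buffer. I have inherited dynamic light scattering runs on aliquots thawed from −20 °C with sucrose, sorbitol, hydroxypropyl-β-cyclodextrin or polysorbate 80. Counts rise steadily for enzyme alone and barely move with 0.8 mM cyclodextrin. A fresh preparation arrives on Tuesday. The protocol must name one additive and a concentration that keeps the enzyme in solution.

What I need is the amount of Rubisco still dissolved, and these runs do not give it. They start after the damage and mainly report the biggest particles. If the cyclodextrin simply keeps existing lumps from getting bigger, the counts would barely move even with almost no soluble enzyme left. Nor can I judge by the concentration, since such small amounts benefit some proteins and fail others.

On Tuesday I will set aside an unfrozen reference and freeze aliquots under our real storage conditions. Sucrose, sorbitol and cyclodextrin will span about 0.1 mM to tens or hundreds of millimolar. Polysorbate will cover only about 0.2–0.8 mM.

After thawing, I will pellet the insoluble material, preferably in the ultracentrifuge because our microfuge may remove less. The spin must be brief enough to leave native Rubisco in solution. With A as the protein absorbance left above the pellet and A₀ as the reference absorbance, the loss is 1 − A/A₀. The condition that takes this to zero goes into the protocol, even if it looked poor by scattering. I should be ready to need tens of times more than 0.8 mM.

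For aggregate growth, I will fit the initial rates with v/v₀ = 1/[1 + (L/L₅₀)^h]. Here v₀ is the rate for enzyme alone, L is the additive level and h sets the steepness. L₅₀ tells me only where the rate is halved.

I will also reopen the first size measurement in each run. Particles sitting near a micron in radius would show that aggregation had already happened. A reassuring number-weighted peak would prove little, as small particles outnumber large ones even after heavy precipitation.

Last, I will compare the best supernatants with the reference by sedimentation velocity, to see whether the native assembly survived, and by circular dichroism for folding. Doses borrowed from other enzymes rest on thin evidence, so I will label ours as specific to these conditions and assay activity separately.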